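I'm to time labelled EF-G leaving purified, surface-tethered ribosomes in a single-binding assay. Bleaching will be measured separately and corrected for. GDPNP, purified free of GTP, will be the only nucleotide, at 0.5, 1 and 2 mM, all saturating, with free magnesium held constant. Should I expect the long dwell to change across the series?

Fading dye could cut dwells short, but the bleaching correction covers that.

I am also varying an analog while timing the stall it causes, and that can change the duration when a competing substrate offers an escape. In translation mixtures, bound EF-G probably swaps GDPNP for GTP, hydrolyses it and leaves, so a higher analog:GTP ratio lengthens stalls as well as making more of them.

That escape needs GTP, and my chamber will contain none. If GDPNP slips out, only GDPNP can replace it, and it is saturating throughout. I therefore expect about the same long dwell at all three concentrations. I'll fit the dwells as usual and report the lifetime of the complex in GDPNP alone.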